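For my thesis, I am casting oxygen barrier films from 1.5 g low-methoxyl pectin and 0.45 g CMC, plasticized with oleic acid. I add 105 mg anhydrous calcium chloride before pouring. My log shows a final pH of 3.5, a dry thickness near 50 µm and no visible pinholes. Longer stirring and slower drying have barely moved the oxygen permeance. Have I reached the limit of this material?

Calcium bridges pectin through carboxyl groups that have lost their protons, and at pH 3.5 only about half have done so. CMC, with a pKa near 4.4, is only about a tenth ionized there. Your calcium chloride helps create that acidity, which extra stirring cannot undo, so you may have room to improve.

Keep your 0.95 mmol of calcium, but weigh out 177 mg anhydrous calcium propionate or, failing that, 167 mg calcium acetate monohydrate. Both anions are weak bases, so the pH should settle around 4.8 or 4.4, respectively. Such films tend to admit less oxygen without losing strength, most likely because more sites can crosslink.

Dissolve the salt first and add it little by little to the hot blend with brisk mixing. Viscosity may rise by half or even double, so have a 1.2 mm casting blade ready.

Reports on this swap do not all agree. Check it with several films per salt at your working humidity, and report permeance multiplied by thickness for each.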